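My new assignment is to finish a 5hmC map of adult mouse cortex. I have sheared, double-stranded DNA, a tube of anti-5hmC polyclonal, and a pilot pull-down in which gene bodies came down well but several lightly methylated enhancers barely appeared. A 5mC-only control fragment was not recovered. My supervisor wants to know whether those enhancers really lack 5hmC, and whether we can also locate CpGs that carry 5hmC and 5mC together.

The light methylation catches my attention. Any hmC at those enhancers might often face plain C, and a polyclonal can be nearly blind to hmC/C while binding hmC/mC and hmC/hmC. Adding more antibody may not rescue it. Nor does our control settle anything, because mC can make the opposite hmC recognizable without being captured on its own.

I should not assume our tube behaves this way. The evidence comes from one reagent on short synthetic DNA, with no known mechanism.

So I will order a single-CpG enhancer fragment in five forms: hmC/mC, hmC/C, hmC/hmC, mC/mC and C/C. The unlabelled strand goes in excess during annealing, or stray labelled strands could fool me. A separate hmC single strand will confirm that the antibody works.

My first reactions will contain about 0.75 nM probe, antibody diluted 1:100 or 1:200, and unrelated competitor duplex at a few micromolar. They will sit overnight at 4°C before going onto a cold native gel. Then I will titrate, quantifying each lane as shifted/(shifted + free).

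Everything turns on hmC/mC versus hmC/C. If only the first shifts well, and mC/mC stays free, the partner strand matters and the pilot cannot show that the enhancers lack hmC.

To answer that question, I will repeat the immunoprecipitation on denatured DNA beside an IgG control. Pairing information will be lost, so the second question needs its own aliquot.

For that aliquot, the antibody will not do, since it may collect hmC/hmC too. I need the engineered MECP2 methyl-CpG-binding domain with K109T, V122A and S134N. It discriminates strongly against the other hmC dyads, but only about tenfold against the common mC/mC. I will therefore run a matching capture after T4 β-glucosyltransferase treatment, which blocks hmC/mC binding, and flag whatever peaks remain as possible background.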